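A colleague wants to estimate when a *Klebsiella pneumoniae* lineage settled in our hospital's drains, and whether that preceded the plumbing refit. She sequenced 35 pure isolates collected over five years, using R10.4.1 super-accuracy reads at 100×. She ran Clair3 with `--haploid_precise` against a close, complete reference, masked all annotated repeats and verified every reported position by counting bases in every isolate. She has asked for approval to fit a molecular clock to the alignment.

The alignment needs rebuilding before any dating. Her recount repairs SNPs missed in some carriers, but cannot reach those missed in all of them. Clair3 can wrongly call a well-supported SNP heterozygous, and her haploid setting then deletes it without warning. A mutation unique to one isolate needs to be dropped only once to vanish, shortening that branch and potentially shifting the date. Letting all heterozygous calls through would do greater damage by adding false mutations.

She should call the same alignments with BCFtools, filter each caller by its own quality distribution and a frequency near 0.8, and repeat her recount over the union of sites. Bases lacking a clear majority on both strands become N. Heterozygous calls exposed by rerunning without the flag return only with BCFtools and read support. She should also unmask repeats with unique mapping and normal depth, then remove recombination.

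These repairs lack formal benchmarking. I would compare mapping and polished assemblies with Illumina on a subset, and check whether the choice moves the date across the refit.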